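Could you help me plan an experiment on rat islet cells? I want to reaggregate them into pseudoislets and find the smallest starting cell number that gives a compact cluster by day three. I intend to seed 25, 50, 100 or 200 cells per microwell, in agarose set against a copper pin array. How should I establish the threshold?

Base it on the cells that reach each cluster. Copper-cast agarose can strand roughly a tenth to a half of seeded cells on its walls, mostly for days, so check whether islet cells are caught too. Count test dispenses and seed about five spare wells per dose. At about two hours and the next day, focus from rim to bottom, counting cells outside the cluster. Subtract these from the delivered count, and report both numbers with the counting time. If essentially none are outside, use the delivered count. If large losses persist, try air-formed wells.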